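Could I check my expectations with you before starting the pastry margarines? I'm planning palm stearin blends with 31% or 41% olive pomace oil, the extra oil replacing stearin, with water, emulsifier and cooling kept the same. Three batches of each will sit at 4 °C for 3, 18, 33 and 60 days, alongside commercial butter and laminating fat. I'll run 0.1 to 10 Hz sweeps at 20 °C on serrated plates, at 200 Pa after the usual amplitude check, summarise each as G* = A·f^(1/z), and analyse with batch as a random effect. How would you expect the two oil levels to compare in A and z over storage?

Replacing stearin with oil leaves fewer crystals to carry the load, so A, which is G* at 1 Hz, should be lower at 41% oil. Stiffness depends steeply on solid fat content, so ten percentage points should show clearly. The parameter z describes how flat the spectrum is, and should be less sensitive because both blends retain a continuous crystal network.

Could ageing bend the spectra enough to make the fitted values misleading? That would take a distinct relaxation or the onset of flow within your window. At 20 °C, within the linear range you're checking, these fats should be mainly elastic, with G* rising gently across just two decades. Further crystallisation and bonding between crystals mostly lift that curve, so a single power law should remain adequate.

I'd expect the 31% blend to have the higher A throughout, with both probably firming over the first few weeks and then changing more slowly. Expect z to be similar or slightly higher at 31%, with smaller, less consistent changes over storage.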